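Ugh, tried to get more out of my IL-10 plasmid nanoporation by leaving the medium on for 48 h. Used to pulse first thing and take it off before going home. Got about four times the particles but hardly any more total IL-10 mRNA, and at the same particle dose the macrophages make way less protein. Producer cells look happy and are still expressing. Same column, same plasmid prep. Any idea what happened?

Most likely you diluted your loaded EVs with nearly empty ones. Release of mRNA-rich vesicles tends to peak in the hours after pulsing, while ordinary secretion carries on, even from cells that still express well. Four times the particles with the same mRNA means about a quarter of the message per dose.

Early vesicles may also have degraded or been taken back up at 37 °C, and the same fix covers that.

1. Go back to your same-day harvest, at roughly 8 hours. Clear cells and debris promptly, then keep it at 4 °C if you're running the column next morning.
2. Refeed those cells and collect separately at 24 and 48 hours. Measure particles and IL-10 copies in each, with DNase treatment and a no-RT control, and pool only the well-loaded harvests. Poor late fractions confirm dilution, while a combined total well above your single 48-hour harvest suggests losses too.
3. Compare early and 48-hour preps on macrophages at equal mRNA copies. If protein recovers, your current batch is usable at about four times the dose, with a particle-matched control. If it doesn't, suspect fragmented RNA or competition for uptake, and stick to early material.

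For more total yield, pulse more cells or run extra chips.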